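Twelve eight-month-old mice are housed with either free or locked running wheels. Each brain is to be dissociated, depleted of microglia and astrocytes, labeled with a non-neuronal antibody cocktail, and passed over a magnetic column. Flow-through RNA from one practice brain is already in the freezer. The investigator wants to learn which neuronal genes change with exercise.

First measure Cldn5 and Olig2 against Map2 in the practice RNA. The column passes every insufficiently labeled cell, so:

Observed expression = (1 − f) × neuronal expression + f × contaminant expression.

Here f is the contaminants' share of RNA, and changing it alone mimics an exercise response. Purity can exceed 90%, but laboratories differ. To reduce f, add 10 µL of CD31 MicroBeads with the anti-biotin beads if endothelium remains, or try prior anti-O4 depletion for oligodendrocytes. Evidence is limited, so retest. Measure yield too, choosing low-input libraries below roughly 100 ng.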